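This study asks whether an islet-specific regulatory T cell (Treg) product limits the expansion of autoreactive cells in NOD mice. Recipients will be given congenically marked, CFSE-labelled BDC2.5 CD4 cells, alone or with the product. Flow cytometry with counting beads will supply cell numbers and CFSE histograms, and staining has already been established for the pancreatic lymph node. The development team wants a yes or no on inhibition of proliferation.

**Primary analysis.** Absolute responder counts, excluding Tregs, and CFSE profiles will be assessed jointly across pancreatic node, spleen, inguinal node and islets on three consecutive days. No single node sample will decide the outcome, because Tregs appear to detain divided cells that would otherwise emigrate, making inhibition resemble enhancement.

**Schedule.** Five mice per arm will be taken on each of days 3, 4 and 5. A responder-only pilot will adjust these dates to capture first divisions, splenic arrival and nodal decline.

**Supporting measures.** Where peaks can be fitted, we will calculate the expansion index, ΣNᵢ/Σ(Nᵢ/2ⁱ), for Nᵢ cells in generation i. It does not correct for emigration. Annexin V and viability will address death, and CXCR3 will address homing.

**Decision rule.** Reduced dilution with lower counts across sites and unchanged apoptosis will support inhibition. A nodal surplus of divided cells with deficits in spleen and islets will suggest retention.

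**Limitation.** Evidence for retention is indirect and comes from one infection model. If results are ambiguous, both arms will be repeated with egress blocked by daily FTY720.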